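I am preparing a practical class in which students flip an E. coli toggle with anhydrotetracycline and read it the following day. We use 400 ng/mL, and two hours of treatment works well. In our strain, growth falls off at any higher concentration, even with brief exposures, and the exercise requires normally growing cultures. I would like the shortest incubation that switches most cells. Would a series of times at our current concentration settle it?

Yes, go ahead. A single-dose series overestimates the usable minimum when there is room to speed switching with more inducer. You are already at the highest concentration your cultures tolerate, so time is the variable left to adjust.

Try 15, 30, 60, 90 and 120 minutes. Wash twice and regrow on the class schedule, checking that a pulsed control lacking feedback ends up off. Choose the earliest time that leaves most cells on, and put it in the handout with the concentration, switched fraction and time since washout.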